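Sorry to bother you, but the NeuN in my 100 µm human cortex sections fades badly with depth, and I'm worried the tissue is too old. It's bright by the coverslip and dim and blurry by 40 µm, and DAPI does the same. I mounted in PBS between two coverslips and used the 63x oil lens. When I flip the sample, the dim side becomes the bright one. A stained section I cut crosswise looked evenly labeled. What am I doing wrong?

Your tissue is probably fine. This looks like spherical aberration from focusing an oil lens into PBS. Oil has a refractive index of about 1.52 and PBS about 1.33, so the focus gets dimmer and blurrier with depth. Your flip test and evenly labeled cross section show that the antibody got through.

The quickest fix is a water immersion objective, ideally 40x or 63x, with the correction collar set for your coverslip. If the same section looks much better at 40 µm, you have confirmed the cause.

To keep using oil, remount in a medium near 1.52. ProLong Glass works, although sections this thick need at least two days to cure and may shrink. Alternatively, step through 10, 25, 50 and 97% thiodiethanol for about 30 minutes each, testing a spare first because some fluorophores dim. A glycerol objective with 80 to 90% glycerol is also good. Use #1.5 coverslips and a 120 µm spacer, keep the tissue against the glass, and check that the working distance covers the section.

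Some fading will remain because adult human cortex scatters light. Ramp up laser power with depth if you are only counting cells, or image half from each side. Also, oil into PBS stretches apparent depth by roughly 15 to 20%, so correct any volumes from your existing stacks.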